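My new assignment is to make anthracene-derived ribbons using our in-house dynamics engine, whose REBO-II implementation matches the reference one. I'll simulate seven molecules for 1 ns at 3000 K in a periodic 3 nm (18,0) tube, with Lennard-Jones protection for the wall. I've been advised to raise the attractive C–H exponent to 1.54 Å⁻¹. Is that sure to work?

Left at 1.4344, the exponent keeps hydrogen bound and fusion incomplete. So yes, the advice works for fused rings under these conditions, and our engine evaluates the same potential. It doesn't guarantee every run, because the window is narrow and depends on the precursor. Even 1.55 can make a cage.

I'll change only that number to 1.54, making an isolated bond about 3.8 eV, then check both hexagons and flatness. If carbon clumps or curls, I'll back off by 0.01. If hydrogen-rich fragments linger, I'll advance by 0.01.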